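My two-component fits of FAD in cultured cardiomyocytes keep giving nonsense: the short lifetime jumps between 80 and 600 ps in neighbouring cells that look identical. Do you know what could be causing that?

Most likely you have too few photons to constrain the fit. FAD is dim, and its short component is close to the width of many instrument responses, so lifetime and amplitude trade off against each other. Pool each cell's cytoplasm into one decay, ideally 100,000 photons or more, and refit. If the cells now agree, use per-cell fits or bin to about 10,000 photons. Keep to one method, since pooled fits can read longer than dim pixel fits.

If they still disagree, check the instrument response and its shift, since a floating shift can absorb much of the fast decay. Measure the response (urea crystals work for two-photon excitation), determine the shift on a bright decay, and fix it for the session.

Next, look for a sharp early spike from leaked excitation or, with two-photon excitation, myosin second harmonic light. A good laser blocker and a bandpass around 520 to 560 nm should remove either. Also mask bright granules, which may be lipofuscin.

Refitting one cell from several starting values is a useful check: if the answer changes, the fit is unstable. In that case, fit both lifetimes globally across cells and compare amplitudes, or use phasors, which need no fitting. Cells that overlap on the phasor plot have essentially the same decay, whatever their fits say. I'd favour phasors for single cells, as individual components can repeat poorly even after pooling. Pooling's effects vary between setups, so record a few cells twice and compare the methods.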